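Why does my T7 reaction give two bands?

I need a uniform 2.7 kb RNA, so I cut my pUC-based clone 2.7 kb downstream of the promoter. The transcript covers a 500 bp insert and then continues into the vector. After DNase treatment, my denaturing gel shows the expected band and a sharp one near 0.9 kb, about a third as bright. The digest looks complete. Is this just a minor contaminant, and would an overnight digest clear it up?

Calling that band minor would undercount it badly, because stain reports mass. Divide intensity by length to get S = 1/0.9 for the short RNA and F = 3/2.7 for the long one. The stopped fraction, S/(S + F), is one half.

Check whether 0.9 kb downstream of your transcription start falls within the replication origin. T7 polymerase can terminate inside pUC-type origins, although maps show no terminator there. Longer digestion will not remove that sequence, and PCR would simply copy it.

Treat the distance to the origin's near edge as your length limit. Clone in enough extra insert to push that edge beyond 2.7 kb, then cut at 2.7 kb. Alternatively, amplify 2.7 kb of origin-free DNA with a T7 promoter on the forward primer. Make sure there is only one promoter, and repeat your gel on a small reaction, since new DNA can bring new stops.

The precise stopping site is unsettled. To check yours, cut the old plasmid farther downstream. Only the upper band should move.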